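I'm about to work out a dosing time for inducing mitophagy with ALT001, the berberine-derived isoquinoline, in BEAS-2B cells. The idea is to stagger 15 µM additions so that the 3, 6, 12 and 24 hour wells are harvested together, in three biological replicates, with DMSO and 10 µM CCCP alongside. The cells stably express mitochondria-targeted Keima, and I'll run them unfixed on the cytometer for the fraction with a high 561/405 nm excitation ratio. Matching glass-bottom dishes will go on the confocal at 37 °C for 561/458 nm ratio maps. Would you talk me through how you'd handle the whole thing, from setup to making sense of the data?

I'd first make sure the cells stay subconfluent, since they could roughly double over 24 hours. I'd seed everything together and match DMSO at about 0.1%. One millilitre holds 15 nmol of compound, while 200,000 cells occupy roughly 0.4 µl, so even hundredfold accumulation would remove only about 4%.

I do wonder about fluorescence, given the berberine skeleton. Extra 405 or 458 nm signal would lower the ratio and hide mitophagy. If mitophagy tripled a cell's ratio, though, cancelling that would take compound fluorescence around twice Keima's own. Berberine-like emission is mainly green-yellow and weak in water, so I doubt it rivals well-expressed Keima near 620 nm. Treated parental cells would check this cheaply.

Then I'd compare timescales. Keima responds to acid almost immediately, delivery to lysosomes takes hours, and the protein resists degradation there. The signal therefore accumulates, and the positive fraction can saturate while mitophagy continues. I'd record the median ratio too.

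I'd go ahead as planned, running cells within about 30 minutes of harvest, gating live, Keima-positive singlets, and fixing the high-ratio gate at roughly 5% of DMSO cells. CCCP should shift the population, although its strength depends on Parkin levels. On the confocal I'd hold settings constant and look for high-ratio puncta, comparing trends because the two instruments' ratios differ. Bafilomycin should collapse that signal. I expect a rise over several hours, and I'd choose the earliest near-maximal time with healthy cells, plausibly 12 hours, without reading a later plateau as mitophagy stopping.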